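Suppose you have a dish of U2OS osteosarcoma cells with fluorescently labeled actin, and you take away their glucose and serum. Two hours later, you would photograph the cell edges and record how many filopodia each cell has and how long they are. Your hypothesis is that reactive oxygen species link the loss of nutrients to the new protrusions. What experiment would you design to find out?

The choice that matters most is what you use to remove the oxidant. You might think any antioxidant would serve, and pick propyl gallate. Put it on these starving cells at 20 µM, and they make even more filopodia than starvation alone would give, with no gain in length. If you were waiting for inhibition, you would now throw away a correct hypothesis, because this response depends on hydrogen peroxide.

Why would an antioxidant do that? Perhaps it turns superoxide into more peroxide, perhaps it yields peroxide as it oxidizes, or perhaps it makes starved cells more responsive. You can design the right experiment without knowing which.

Go after the peroxide itself. Catalase breaks it down, so starve one dish with 60 µg/mL catalase and one without. A third starved dish gets heat-inactivated enzyme, to account for simply adding protein. Expect active catalase to cut filopodia formation sharply. Then complete the argument from the other direction: give fed cells 0.2 mM hydrogen peroxide for two hours to bring out the filopodia with the nutrients still present.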